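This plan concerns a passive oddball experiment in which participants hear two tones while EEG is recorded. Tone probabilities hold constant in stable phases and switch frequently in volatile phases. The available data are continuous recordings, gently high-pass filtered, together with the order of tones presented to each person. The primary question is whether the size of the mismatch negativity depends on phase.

A tone will qualify for the primary analysis once two identical tones have preceded it. We choose this over the conventional five because the question concerns a difference between two mismatch responses. That interaction is smaller than the overall mismatch and carries about double its measurement error. In a session of 1,800 tones, the conventional rule leaves some 50–60 trials per cell, so a real interaction can go undetected beside an unmistakable mismatch.

1. In every phase, we will label qualifying pitch changes as deviants. The third tone of each run will serve as the standard, giving the same minimum history and comparable counts.

2. We will tally all four cells from the delivered sequences, and again after artefact rejection. For N independent tones with probabilities p and q, a minimum run k gives about N(pᵏq + qᵏp) deviants. At p = 0.85, moving from five to two almost doubles the yield.

3. We will calculate each participant's interaction error as σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. Doubling the counts lowers it by roughly 30%.

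4. We will keep the gentle filter. It leaves drift that increases σ, making the extra trials important, but stronger filtering can distort components and displace effects.

5. We will test tone type by phase in a prespecified region covering central electrodes at and shortly before 200 ms.

6. We will repeat the test with five predecessors and compare effect sizes and confidence intervals. A similar estimate with a wider interval will suggest low power under that rule.

7. We will match preceding run lengths between phases to assess whether local repetition explains any difference.

The preference for two rests on a single paradigm in young men and does not show that two is optimal. We will therefore report both analyses whatever their outcome.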